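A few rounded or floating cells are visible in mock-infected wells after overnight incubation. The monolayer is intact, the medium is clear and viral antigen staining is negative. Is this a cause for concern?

No, a few rounded or floating cells are normal after overnight culture. Cells round up to divide, and a small number die or detach after washes and medium changes. With an intact monolayer, clear medium and negative antigen staining, your mock is doing its job.

Carry on with the experiment, and take a quick photograph of the mock as the baseline for scoring cytopathic effect in infected wells. It would only deserve another look if the rounding increased markedly, formed spreading patches or left gaps in the monolayer.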